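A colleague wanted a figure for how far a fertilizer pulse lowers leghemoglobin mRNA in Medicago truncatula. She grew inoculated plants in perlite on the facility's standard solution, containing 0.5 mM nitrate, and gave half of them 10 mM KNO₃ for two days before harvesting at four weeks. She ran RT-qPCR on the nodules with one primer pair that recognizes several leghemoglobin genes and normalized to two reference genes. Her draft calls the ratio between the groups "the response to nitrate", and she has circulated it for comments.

Regrow the plants on nitrogen-free solution from the day of inoculation, and keep the controls on it until harvest. Effective nodules will feed them. The facility's solution permits nodulation, but that does not make it neutral for leghemoglobin. In Lotus japonicus, a couple of days at that concentration can cost a transcript about one third to two thirds of its abundance.

If the background removes a fraction f, then for the same treated endpoint, apparent fold repression = true fold repression × (1 − f). A baseline that has been halved therefore halves the reported fold change, however many replicates she runs.

The rest of the repeat should go as follows.

1. Two days before the four-week harvest, divide the plants among 0, 0.5 and 10 mM KNO₃ and a nitrate-free 10 mM KCl control.
2. Collect every group at the same age, since some leghemoglobin transcripts decline as nodules mature.
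3. Replace the shared primers with gene-specific pairs, using untranslated regions where coding sequences are too similar. An abundant, less responsive transcript could dominate the pooled signal.
4. Confirm that both references are stable, correct for amplification efficiency and normalize to their geometric mean.
5. Report each gene against 0 mM, and calculate f = 1 − (expression at 0.5 mM / expression at 0 mM).
6. Check that KCl alone changes little. Also assay a class 1 phytoglobin, since a rise at 10 mM while leghemoglobins fall argues against general RNA loss.

The size of the effect in Medicago cannot be assumed from Lotus, and her 0.5 mM group will show it. Four weeks of exposure may also differ from two days, which an extra group kept on the facility's solution would test. Meanwhile, the draft should describe a comparison of pooled transcripts at 0.5 and 10 mM, with no claim about protein or nitrogen fixation.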